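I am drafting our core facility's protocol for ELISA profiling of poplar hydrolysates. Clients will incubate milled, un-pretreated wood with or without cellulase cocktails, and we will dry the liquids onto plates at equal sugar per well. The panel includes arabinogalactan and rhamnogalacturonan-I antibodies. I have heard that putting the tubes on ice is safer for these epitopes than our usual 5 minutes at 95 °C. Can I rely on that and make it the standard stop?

Soluble arabinogalactan and rhamnogalacturonan-I signals drop substantially when enzyme-free slurries of un-pretreated corn stover or switchgrass get that heat treatment. Poplar, with or without cellulase, could behave similarly, and a protocol that heats every tube would hide it.

Skipping the heat is straightforward for buffer-only samples. For digests I would trust ice only after checking it, since the enzymes survive and might start working again as the plates dry.

Set up duplicate incubations of both kinds. Give half 5 minutes at 95 °C and half 5 minutes on ice, clarify in the cold, and freeze the liquids. Compare them at equal sugar with one antibody against each glycan. If the digests agree, they can keep the heat stop. If the heated digests read lower, test the cold route by adding cocktail to a clarified no-enzyme control just before coating. Both signals must match those of the same control without the addition.

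Write the protocol so that stand-alone buffer extracts go unheated, and adopt ice for digests and their matched controls wherever heat lowers the signal and the cocktail passes that test.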